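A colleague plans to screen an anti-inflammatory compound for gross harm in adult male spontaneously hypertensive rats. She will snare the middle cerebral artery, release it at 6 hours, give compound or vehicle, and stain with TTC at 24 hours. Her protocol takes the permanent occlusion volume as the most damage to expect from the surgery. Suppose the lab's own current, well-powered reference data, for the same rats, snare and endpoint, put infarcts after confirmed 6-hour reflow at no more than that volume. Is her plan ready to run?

Late release is a reason to look twice at an upper limit like this. In hypertensive rats, reopening at 6 hours can give 24-hour infarcts about 1.5 times the permanent volume, even though release at 2 to 4 hours roughly matches it. Where that happens, a harmless compound can appear to push damage past the maximum. Results differ between labs, however, so each lab should check its own model.

Her reference data are that check. They match her strain, occlusion method, release time and endpoint, they have enough power to reveal an excess that matters, and confirmed reflow rules out arteries that simply stayed shut. The permanent volume therefore holds as a ceiling here, and she can follow her routine.

1. Randomize the rats to compound or vehicle, and release every snare at 6 hours.
2. Keep anesthesia and feeding alike. Measure glucose before release, since it rises when fasted rats eat between surgeries.
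3. Confirm visually that flow returns in each animal.
4. Collect all brains 24 hours after occlusion onset, and have them measured blind.
5. For each slice, subtract the surviving ipsilateral area from the contralateral hemisphere area and multiply by slice thickness. Add the slices to get infarct volume.
6. Report swelling separately as the contralateral to ipsilateral hemisphere ratio, which falls below 1 with edema.
7. Compare compound with vehicle, and treat a clear increase as a sign of harm.

For 80 percent power at a two-sided 5 percent level, she needs about 16 × (SD / difference)² + 1 rats per group, plus an allowance for exclusions. She should use the lab's own standard deviation and the smallest increase she would care about.

There is no need to inflate the expected vehicle volume or repeat the reference work. I would approve the plan as written.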